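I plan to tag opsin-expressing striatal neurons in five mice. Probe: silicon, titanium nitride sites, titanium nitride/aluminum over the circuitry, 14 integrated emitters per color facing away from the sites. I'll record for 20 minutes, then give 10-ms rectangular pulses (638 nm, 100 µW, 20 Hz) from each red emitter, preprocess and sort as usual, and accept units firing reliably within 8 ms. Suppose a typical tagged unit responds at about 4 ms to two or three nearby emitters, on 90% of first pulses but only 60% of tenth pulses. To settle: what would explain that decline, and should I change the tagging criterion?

Sharp light onsets can produce photoelectric transients on a silicon probe, so it's worth asking whether these could mimic or hide spikes. Your emitters face away from the sites and the circuitry is shielded, leaving mostly tissue-scattered light from a 100 µW source. Any residual transient should sit at the pulse edges, around 0 and 10 ms, and be largely removed by filtering and common referencing. To explain your result, it would have to look like a spike at 4 ms and fail progressively across identical pulses. That is very unlikely.

Sorting could also lose later spikes if their amplitude shrinks or they overlap with those of recruited neighbors. Losing a third of them would require substantial distortion, which is unlikely for well-isolated units at 20 Hz. Comparing first-pulse, tenth-pulse and spontaneous waveforms will reveal it.

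The likeliest explanation is opsin desensitization. With only 40 ms of darkness between pulses, recovery is incomplete, so later pulses deliver less current and sometimes miss threshold. Spike-frequency adaptation and local inhibition may contribute, and you will probably see latency lengthen slightly along the train. A 4 ms response confined to two or three nearby emitters fits direct activation, especially as striatal projection neurons are GABAergic and don't excite one another.

Keep the 8 ms criterion and count these units as tagged. Define reliability as firing significantly above the unit's baseline, with low jitter and a matching waveform, without demanding 90% on every pulse.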